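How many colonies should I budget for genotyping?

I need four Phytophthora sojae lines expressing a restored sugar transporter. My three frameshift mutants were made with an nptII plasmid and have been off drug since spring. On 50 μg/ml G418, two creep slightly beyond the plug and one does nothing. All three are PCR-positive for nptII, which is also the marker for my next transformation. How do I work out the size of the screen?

Best answer: Your budget depends on the recipient. Drop both creeping lines, because partly silenced nptII produces many false positives. Use the third if RT-PCR finds no nptII transcript, with actin and a resistant line as controls, and its no-plasmid protoplasts regenerate without drug but never on G418. Retained DNA is acceptable, since fresh nptII still confers resistance. Few recipients have been tested, so keep those controls.

Then estimate rates from a first batch. Colonies to screen = 4 ÷ (fraction correctly edited × fraction of those expressing the transporter).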